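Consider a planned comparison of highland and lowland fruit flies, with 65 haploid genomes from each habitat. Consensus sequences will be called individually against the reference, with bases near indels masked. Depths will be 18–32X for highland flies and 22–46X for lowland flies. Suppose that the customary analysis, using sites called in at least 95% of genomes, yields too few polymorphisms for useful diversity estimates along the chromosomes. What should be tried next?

The shortage would be observed only after a purification of the data. Whenever the wanted material tends to travel with the unwanted, purifying a sample depletes it. Washing separation salts out of soil minerals, for example, also removes organic carbon, and the soil then seems to store less than it does.

In the flies, the salt corresponds to missing calls and the carbon to polymorphism. They leave together because reads that differ from the reference are harder to map. Diversity therefore reads low, and variable regions may pass for conserved ones. Merely relaxing the rule leaves another error, since the shallower highland genomes will look artificially alike.

A near-complete site set hides that depth effect at the price of much real variation and a bias toward the reference. The next attempt should therefore restrict genomes and allow gaps. Plot each genome's depth against its mean distance to a fixed panel about equally related to both populations. Retain genomes above the depth where the curve flattens, and calculate each pairwise distance over the sites that pair shares. Replot to check the remaining slope, and compare shallow highland genomes only with similarly shallow lowland ones.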